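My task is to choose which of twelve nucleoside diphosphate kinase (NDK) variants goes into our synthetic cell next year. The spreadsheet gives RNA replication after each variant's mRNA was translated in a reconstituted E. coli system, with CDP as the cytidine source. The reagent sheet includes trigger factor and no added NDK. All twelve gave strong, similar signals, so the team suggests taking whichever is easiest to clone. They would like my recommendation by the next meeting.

I cannot call these variants equivalent until I know that replication needed them. Just 0.1% host NDK in a micromolar component means nanomolar enzyme. If that already supplies enough CTP, a dead variant looks excellent, and subtracting background will not recover the ranking. I need a no-NDK-mRNA control and probably a rebuilt mixture.

Above all, trigger factor comes out. It is dispensable for translation, and its NDK activity can survive purification that cleans other proteins. Any variant needing it gets only a verified clean batch.

I will screen each ingredient before and after cleanup, at double its working concentration. That takes two hours at 37°C with 2.5 mM ADP, 1.25 mM CTP, 100 mM HEPES-KOH (pH 7.6), 70 mM potassium glutamate, 0.375 mM spermidine and 11 mM magnesium acetate, followed by fluorometric ATP measurement. Tubes lacking CTP will expose myokinase's contribution.

The remaining tagged proteins need two affinity columns in succession. I will begin with high salt plus nonionic detergent and let the assay guide adjustments.

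For ribosomes, my base is 20 mM HEPES-KOH (pH 7.6), 6 mM magnesium acetate and 7 mM 2-mercaptoethanol. I will dilute them twentyfold into base with 0.33 M KCl, 1% Triton X-100 and 1 mM dithiothreitol, spin at 150,000 g for two hours at 4°C, then rinse and redissolve in base with 30 mM KCl. After repeating this, I will dilute tenfold in that low-salt buffer and reconcentrate on a 30 kDa filter three times.

Next I will assay the complete mixture beside a blank and 1.6 and 16 nM NDK. Only one laboratory's experience backs this approach, and it leaves creatine kinase and myokinase unresolved, so I will compare background CTP formation with and without each.

Once replication responds to NDK mRNA, I can rerun the variants and choose. Yield may fall below what gels can quantify, so I will retain some less purified mixture for checking expression.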